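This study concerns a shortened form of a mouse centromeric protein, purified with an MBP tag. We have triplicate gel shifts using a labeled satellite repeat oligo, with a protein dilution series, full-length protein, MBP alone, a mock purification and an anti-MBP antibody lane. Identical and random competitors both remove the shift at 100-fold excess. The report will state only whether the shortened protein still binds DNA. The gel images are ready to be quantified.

Loss of a shift with both competitors causes trouble when it is used to judge sequence preference. Abundant DNA can compete despite weak affinity, and an untested strand may be the best target, so that judgment requires affinities for both strands, the duplex and scrambled controls. Here the claim is limited to DNA binding, which holds whichever sequence is preferred. The ordinary gel shift analysis is sufficient and will proceed as follows.

1. We will use unsaturated exposures and check that the probe-only lane has no band at the position of the complex. Full-length protein must produce a shift for a gel to be interpreted.
2. We will measure free and shifted probe in each lane, subtract local background, and calculate the fraction bound as shifted signal divided by the sum of shifted and free signal. Material stuck in the wells will be recorded separately because it may be aggregated.
3. We will plot fraction bound against the concentration of shortened protein, showing all three replicates.
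4. We will inspect the MBP and mock purification lanes for a comparable band, which would implicate the tag or a contaminant.
5. We will check whether the antibody slows or disrupts the complex, as expected if the complex contains the fusion protein.
6. We will confirm that free probe reappears in the competitor lanes. This indicates that unlabeled DNA competes for the protein and argues against binding to the label alone.

We will conclude that the shortened protein binds DNA if the shift is reproducible, increases with protein concentration, responds to the antibody and is absent from the negative controls. If a control fails, we will resolve that failure and repeat the affected gel. The report will show a representative image beside the plot, and no further oligos or affinity measurements are needed.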